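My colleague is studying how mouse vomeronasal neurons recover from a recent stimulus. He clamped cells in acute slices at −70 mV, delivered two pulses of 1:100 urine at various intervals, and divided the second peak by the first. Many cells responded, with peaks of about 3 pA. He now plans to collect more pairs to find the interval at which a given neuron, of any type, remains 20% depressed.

A ratio of two peaks is informative only if their difference clearly exceeds the recording noise. Here, 20% depression is about 0.6 pA, which is roughly the size of that noise. Urine made responders easy to find, but collecting more of these pairs will do little for the precision within each cell.

I recommend repeating the experiment with 10 nM 17β-estradiol 3,17-disulfate (E1050). Responsive neurons can produce around 500 pA at the same potential, so the depression he seeks would be about 100 pA. He should patch in the apical layer, test each cell with a 5 s pulse, and budget for discarding roughly nine cells in ten, possibly many more.

In each responder, he should first find a rest period that gives reproducible peaks. He can then vary the interval and calculate depression as 1 − I(second)/I(first), allowing for any current remaining from the first pulse.

The evidence for such large responses is narrow, so a pilot must confirm their size and stability. His conclusions will apply to steroid-sensitive apical neurons, and cannot be extended to basal V2R cells.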